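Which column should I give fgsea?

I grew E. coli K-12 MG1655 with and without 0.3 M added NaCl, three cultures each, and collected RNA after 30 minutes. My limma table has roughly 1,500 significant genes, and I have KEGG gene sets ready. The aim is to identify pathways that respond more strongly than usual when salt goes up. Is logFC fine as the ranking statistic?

You need a column that limma does not provide. Some E. coli genes, including flagellar and acid resistance genes, change enormously in all sorts of experiments. Many essential genes rarely budge, so a doubling can be remarkable for them. Ranking by logFC puts the first group at the extremes and hides the second. The t statistic accounts for noise among replicates, which is a different quantity.

Measure each gene's variability across conditions, its transcriptional plasticity (TP), and regress it out. Your six libraries cannot supply TP, so the outside data matter most.

1. Download E. coli counts covering many media and stresses, ideally 600 or more samples.
2. Remove genes below 150 bp, apply TMM normalization, and convert to RPKM.
3. Remove genes that are silent in more than 1% of samples or fall in the lowest 1% for Shannon diversity. Remove samples in which more than 5% of genes are silent.
4. Get each gene's mean and SD of log2(RPKM + 1). Fit `loess(SD ~ mean, span = 0.7, degree = 1)`, and set TP to the residual plus the average fitted SD.
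5. Join TP to your genes with adjusted P < 0.05, and split them by sign.
6. In each group, fit `loess(log10(abs(logFC)) ~ log10(TP), span = 0.5, degree = 1)`. Call the residuals e and the mean fitted value m.
7. Give fgsea `sign(logFC) * (10^e + 10^m)`, sorted from high to low.
8. Rerun with plain logFC for the identical genes. At adjusted P < 0.1, mark each pathway gained, lost or consistent.

Use Spearman correlation to check that magnitude rises with TP beforehand, since otherwise there is nothing to correct. Afterward the correlation should be near zero, and if it isn't, try another span. Known regulons should also score more uniformly.

Expect low-TP pathways to appear and some high-TP ones to drop out. Those may still respond to salt, just no more than their plasticity predicts. An advantage over Wald-type ranking is untested, so show that as well and back up new findings with another assay.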